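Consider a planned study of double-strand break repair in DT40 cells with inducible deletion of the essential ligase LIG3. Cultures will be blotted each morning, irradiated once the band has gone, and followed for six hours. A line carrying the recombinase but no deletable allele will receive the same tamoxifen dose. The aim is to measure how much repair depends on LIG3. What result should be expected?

Damage from tamoxifen or the recombinase is the familiar objection, but the treated control line accounts for it.

The weaker point is that the schedule treats being detectable as being functional. A structure can keep the feature that a stain recognises after losing something its job requires. In ageing flies that fly poorly, for example, stained nerve branches hold their length or grow while the synapses on them deteriorate.

Here the band corresponds to the branch, and ligation to the synapses. Waiting for a clear lane is likely to carry the experiment beyond day 4, when apoptosis begins. There may be no usable culture, or DNA fragmentation in dying cells may pass for a repair defect.

Extract activity can be nearly absent by days 2 to 3 while the band remains. The cause is unresolved and laboratories do not all agree, so measure the course in the line at hand. Score apoptosis daily through day 5 and at day 3.5, and incubate 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended plasmid for one hour at 25°C. Joining mainly reports LIG3, so it can vanish while cellular repair, supported by LIG4 and LIG1, stays normal. Irradiate at minimum joining, before apoptosis rises, typically on days 3 and 3.5.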